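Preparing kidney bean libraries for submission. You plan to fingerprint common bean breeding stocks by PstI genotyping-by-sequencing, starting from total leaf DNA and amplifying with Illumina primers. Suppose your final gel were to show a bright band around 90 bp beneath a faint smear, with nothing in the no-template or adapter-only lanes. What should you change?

Most people would lower the adapter concentration, but those empty lanes argue against ordinary dimer. Mitochondrial DNA can give this product in bean PstI libraries, so deplete it. Resuspend ground leaf in 800 μl of 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% β-mercaptoethanol. Centrifuge for 10 minutes at 200 g and extract only the pellet. With long enough primers, combine annealing and extension at 72°C. These measures work jointly, while their individual effects are uncertain. Use both, then gel-purify 200 to 500 bp.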